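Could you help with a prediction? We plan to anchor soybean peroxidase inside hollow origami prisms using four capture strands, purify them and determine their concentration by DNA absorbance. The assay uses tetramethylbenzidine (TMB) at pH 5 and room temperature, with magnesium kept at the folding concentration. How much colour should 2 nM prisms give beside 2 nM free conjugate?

Most people would fear that the prisms will unfold for lack of salt, but you are maintaining the magnesium. My concern is predicting a catalyst's output from the amount of its housing. Housings can stand vacant, and may alter substrate access or local acidity when occupied. Your 2 nM describes DNA, so the wells could be unreadably pale or saturate early.

I suspect pale, though only by analogy with horseradish peroxidase. In open tubes at pH 5, with occupancy unknown, its activity per origami can drop about fivefold with o-phenylenediamine and further with TMB. Labs disagree, however: well-loaded closed cages can raise turnover 9–10-fold with ABTS at pH 7.5, and the reason for the contrast hasn't been tested.

So count on neither outcome until you have run a pilot. Try 0.2, 0.6, 2, 10, 20, 40 and 80 nM prisms against 2 nM conjugate plus prisms unable to capture it, matching pH, salts and solvent. Compare blank-corrected initial slopes per mole, and divide 2 nM by the prism-to-conjugate ratio. Then confirm the colour at your intended reading time.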